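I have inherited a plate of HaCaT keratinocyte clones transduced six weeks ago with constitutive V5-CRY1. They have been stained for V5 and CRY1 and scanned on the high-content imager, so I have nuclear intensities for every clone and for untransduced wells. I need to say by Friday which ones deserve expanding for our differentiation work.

My instinct is to gate on CRY1 brightness, but that could throw away working clones. Sustained CRY1 turns down its own gene and its protective PER partners, so nuclei could stain more dimly than controls while repression is stronger. I won't use total intensity even for a first pass. I'll take all V5-positive clones, faint ones included, verify full-length protein by blot, and expand those whose DBP mRNA repeatedly falls beyond control variation. How often dimming happens is unknown, so I'll see whether it recurs among my responders.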